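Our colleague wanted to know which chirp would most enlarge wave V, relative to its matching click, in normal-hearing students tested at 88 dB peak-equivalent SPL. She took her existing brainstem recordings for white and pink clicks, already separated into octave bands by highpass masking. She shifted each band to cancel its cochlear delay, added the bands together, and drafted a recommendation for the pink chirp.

Her calculation preserves every band's size, but loud chirps also shrink basal contributions, probably by staggering low- and high-frequency drive at the same place. Pink weighting enlarges that loss without improving the percentage apical gain, so white will probably show more wave-V benefit.

Because the evidence is limited, she should record actual chirps, matched to each click in spectrum and energy, under the same masking. She should then align the waveforms within bands, integrate absolute amplitude over about 5–9 ms, and calculate 100 × (chirp − click)/click. Negative basal values expose what shifting missed.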